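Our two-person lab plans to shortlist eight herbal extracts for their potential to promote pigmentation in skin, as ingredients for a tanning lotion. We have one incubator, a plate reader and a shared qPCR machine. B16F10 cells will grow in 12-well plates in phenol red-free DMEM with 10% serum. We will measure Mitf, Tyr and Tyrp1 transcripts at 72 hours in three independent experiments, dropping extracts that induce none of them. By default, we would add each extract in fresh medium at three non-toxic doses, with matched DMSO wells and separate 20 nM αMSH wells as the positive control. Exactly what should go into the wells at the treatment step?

We want extracts that promote pigmentation in skin, so let's ask what each comparison would tell us. Matched DMSO handles the solvent, provided the αMSH wells get it too. Extract color could confuse a melanin absorbance reading, but matters little for washed cells and purified RNA. Mitf induction may have faded by 72 hours, but Tyr and Tyrp1 respond more durably, and any of the three can keep an extract on the list.

Growth is a less obvious difference. B16F10 cells divide quickly and tend to pigment as they become crowded in DMEM. A non-toxic extract can still slow division, leaving us comparing sparse treated cells with crowded controls whose baseline has risen. We therefore need to seed lightly enough that vehicle wells remain subconfluent at harvest.

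Then we have the positive control. It shows that the cells respond to αMSH, but the extract wells receive none, whereas melanocytes in skin get it from neighboring keratinocytes. An extract that amplifies this signal, for example by slowing cAMP breakdown, could do little alone and still be useful in a lotion. Since we discard negatives, that miss would be permanent. Adding 20 nM everywhere would probably leave little room for further induction, so we need a submaximal dose. Around 0.5 nM is a starting guess, which we should settle with a short titration. Testing only each extract's top dose this way keeps the work to four plates per experiment, with two extracts and their controls on each.

At treatment, every well should get fresh phenol red-free DMEM with 10% serum and the same final DMSO concentration, ideally 0.1% or less. Each extract gets three wells at its three doses, plus a fourth with the top dose and submaximal αMSH. Each plate also gets vehicle alone, submaximal αMSH alone and 20 nM αMSH. We drop an extract only if it beats neither of its matched controls, because testing extracts alone carries a real risk of discarding useful ones.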